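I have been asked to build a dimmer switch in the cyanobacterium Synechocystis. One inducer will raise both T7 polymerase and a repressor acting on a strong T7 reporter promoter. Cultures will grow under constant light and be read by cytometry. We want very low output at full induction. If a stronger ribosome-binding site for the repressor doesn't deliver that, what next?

I notice that we are strengthening an activity while counting on its inhibitor to cancel it. Inhibition tends to spare a portion, which grows with the input. Fibroblasts whose p53 is held down by a viral protein still switch on its targets after heavy DNA damage, probably because enough escapes restraint.

My repressor holds things down while polymerase provides the rising input. Output could dip and then climb again, and I might wrongly blame poor repressor expression.

In E. coli, T7 promoters have a leak that additional repressor cannot touch. It equals δx, where δ depends on the operator and x is polymerase level over the core's activation constant. I can only suspect this in Synechocystis, so I'll separate the two cassettes. A polymerase titration will fit the competitive-binding model, with its activation exponent free. A repressor titration at fixed drive will give δ = (floor − background)/x, provided repressor keeps rising along the plateau. With another core and polymerase level, floor minus background should stay proportional to x. If so, I'll add δx to the model and use it to choose a weaker core or a lower polymerase ceiling.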